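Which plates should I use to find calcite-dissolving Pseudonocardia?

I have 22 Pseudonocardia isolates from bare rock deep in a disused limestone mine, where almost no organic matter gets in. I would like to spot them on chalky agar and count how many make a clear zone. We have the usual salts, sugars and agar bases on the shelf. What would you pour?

The usual choice is glucose in every plate to encourage acid production, but that can hide dissolvers. In cave Streptomyces, glucose promotes clearing on dilute nutrient agar yet can suppress most positives on minimal medium. Evidence is narrow, so check your genus directly.

Pour sugar-free minimal agar with 2 g/l CaCO₃ as your main plate, and an identical batch with 5 g/l glucose. Spot every isolate on both and incubate for four weeks at 28°C beside uninoculated controls. Report each medium separately, and treat the fraction clearing either as a lower bound.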